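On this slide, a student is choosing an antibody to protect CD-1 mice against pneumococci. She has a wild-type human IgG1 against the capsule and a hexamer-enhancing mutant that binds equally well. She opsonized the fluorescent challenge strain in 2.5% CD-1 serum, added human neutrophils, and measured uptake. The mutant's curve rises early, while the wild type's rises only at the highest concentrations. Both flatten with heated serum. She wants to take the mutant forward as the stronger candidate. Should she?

Yes, she should. You would distrust a gap like this if it came from human serum alone, because a wild type that looks feeble there can work with mouse complement. But look at what was in her wells. The serum came from the very strain she will treat, and heating shows that the uptake depends on complement. There is no mismatch of complement species to correct. She can read the curves as they stand, choose the mutant, and compare it with its parent in mice, where she will establish the protective dose.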